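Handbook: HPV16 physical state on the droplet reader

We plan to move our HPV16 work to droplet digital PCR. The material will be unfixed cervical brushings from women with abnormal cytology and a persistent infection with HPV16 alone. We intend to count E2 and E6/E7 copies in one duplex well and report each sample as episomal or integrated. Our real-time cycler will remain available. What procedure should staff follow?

Droplets give precise counts, but an E2 assay still responds only to damage within its own amplicon. By real-time PCR, E2 alone misses roughly one integration in four, mostly where the virus has broken elsewhere. Changing the reader leaves that blind spot in place.

1. Cover E1, E2, E4/E5, L2 and L1, with E6/E7 as the reference. This matters most, and on the real-time cycler it brings misses below one in ten with hardly any extra false positives.

2. Use HPV16-specific primers, hydrolysis probes and 1–2 kb amplicons that jointly span E1 through L1. The short products usual in droplets leave gaps and may give less benefit. Long products may amplify poorly in droplets, so begin on the cycler, with a standard curve for each target.

3. Divide each region's copy number by that of E6/E7, and call integration if any ratio is below 0.9. A break may affect just one region, so averaging would dilute it.

4. Run about ten replicates of intact plasmid in human DNA, SiHa as a known integrant, and 30–50 of our samples with normal E2 ratios. If the plasmid reads below 0.9, correct the amplification or reset the cutoff, or intact virus will be called integrated.

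5. Sequence the junctions behind a few repeatable drops outside E2 to confirm them. If ligation-mediated PCR finds nothing, repeat it and change the enzyme, for example from TaqI and Sau3AI to Csp6I. A single search can miss a real junction.

6. Flag negatives above about 40 viral copies per cell. Around a tenth of copies must be disrupted to register, and at these loads about a quarter of integrations still escape.

Report from the six real-time reactions, and switch to droplets only once a droplet version of the whole panel has passed the same checks.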